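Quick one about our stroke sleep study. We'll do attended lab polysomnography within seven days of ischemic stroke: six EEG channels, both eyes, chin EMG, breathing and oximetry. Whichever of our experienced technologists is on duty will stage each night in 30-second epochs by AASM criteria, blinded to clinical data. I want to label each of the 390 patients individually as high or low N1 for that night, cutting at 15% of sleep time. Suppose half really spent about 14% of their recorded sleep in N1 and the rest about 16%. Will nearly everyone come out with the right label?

Your two groups each sit one percentage point from the cut. With six hours of sleep, or 720 epochs, that is about seven epochs, so it helps to follow what each step could do to so few.

The electrodes, cannula, belts and unfamiliar bed all disturb sleep and can increase N1. That changes the night itself, though, and since you only want to describe that night, it doesn't make the label wrong. The contacts matter a little more directly: sweat, drying paste and muscle noise can obscure the alpha rhythm and spindles that mark the boundaries of N1. Attended recording should limit this, although it cannot remove the slowing or weakened spindles caused by the stroke.

The larger risk is the scoring. N1 is the stage on which experienced technologists agree least, because it depends on judging when alpha has faded, whether a spindle or K complex is convincing, and whether an arousal has ended N2. Each scorer has habits that push a whole night in one direction, so these differences don't average away across epochs. Blinding doesn't remove them, and your duty rota assigns them to different patients. To label 95% correctly, you would need an unbiased error with a standard deviation of about 0.6 percentage points. A realistic rough figure is three to five points, possibly more after stroke.

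So no, I would expect only about 60% to get the right label, with roughly 145 to 165 of your 390 misclassified. High or low could reflect who was on duty more than the patient's sleep. Keep N1 continuous, account for scorer in the analysis, and have a subset independently rescored to measure the error. Central or consensus scoring would help, but is unlikely to separate 14% from 16% individually. If you need categories, include a broad indeterminate band, accepting that most of these patients would fall inside it.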